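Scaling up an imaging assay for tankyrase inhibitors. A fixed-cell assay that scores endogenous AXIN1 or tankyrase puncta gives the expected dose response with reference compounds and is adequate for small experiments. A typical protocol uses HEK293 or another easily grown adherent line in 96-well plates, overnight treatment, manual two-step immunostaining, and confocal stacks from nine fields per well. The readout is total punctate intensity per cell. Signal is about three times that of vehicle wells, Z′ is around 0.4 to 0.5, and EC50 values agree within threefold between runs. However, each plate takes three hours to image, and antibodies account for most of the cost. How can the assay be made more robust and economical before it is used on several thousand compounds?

Cut the imaging first, since total punctate intensity rarely needs confocal stacks. Reanalyze existing plates using one plane and two to four fields, and find the minimum that preserves Z′ and EC50. Then test single-plane acquisition at 20×, aiming for 300 to 500 cells per well. This should bring a 96-well plate down to roughly 15 to 30 minutes.

Next, move to 384-well plates with 15 to 20 µL of antibody per well, and titrate both antibodies against Z′. Stain only the better marker. A conjugated primary saves handling but may sacrifice signal.

With a threefold window, reducing variation is the best route to a Z′ consistently above 0.5. Automate dispensing and gentle washing, and use poly-D-lysine for HEK293, which detaches easily. Letting plates settle for 30 minutes at room temperature after seeding reduces edge effects.

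SW480 is worth comparing because it forms prominent inhibitor-induced puncta. In HEK293, adenoviral E1B-55k can gather AXIN1 and tankyrase into a perinuclear aggregate that adds vehicle signal and brightens with inhibitor, so the readout may reflect protein stabilization without showing normal destruction complex assembly. Its prominence varies between labs, so co-stain E1B-55k in vehicle and reference wells before choosing the line.

Pilot about 300 compounds on two days, with 16 vehicle and 16 reference wells per plate. Then screen at one concentration, typically 10 µM, flag toxicity by nuclear count, and confirm hits by dose response in the original assay and, if that uses HEK293, in a line lacking E1B-55k.

An endogenous fluorescent or HiBiT tag would eliminate antibodies, but the months of development usually pay off only over repeated screens.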